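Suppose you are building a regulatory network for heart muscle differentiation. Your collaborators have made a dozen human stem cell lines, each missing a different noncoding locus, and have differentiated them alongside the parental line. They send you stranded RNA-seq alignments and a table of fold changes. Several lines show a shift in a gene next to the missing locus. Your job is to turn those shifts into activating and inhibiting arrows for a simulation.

Each arrow claims something about normal cells, so open the alignments before drawing any. A deletion can take out a transcript's stop signal and leave its promoter running. The lengthened RNA may add reads to a neighbor on the same strand, giving you a false inhibitory arrow, or oppose a neighbor on the other strand, giving you a false activating one. Even a gene facing away can be entered by an unannotated antisense RNA.

For every line, display uniquely mapped coverage beside the parent's, one strand at a time, through both flanking genes. Lower the axis limit until intergenic reads show. Find parental transcripts that start outside the deletion and finish inside it, then see whether they now reach a neighbor. Compare their normalized coverage in retained DNA with any gain, and confirm the connection by strand-specific RT-PCR.

Where you find readthrough, mark the arrow unresolved until a restored terminator tests it. Where ample coverage shows none, keep it, with mechanism unspecified. We lack a reliable rate for this artifact, so inspect all twelve.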